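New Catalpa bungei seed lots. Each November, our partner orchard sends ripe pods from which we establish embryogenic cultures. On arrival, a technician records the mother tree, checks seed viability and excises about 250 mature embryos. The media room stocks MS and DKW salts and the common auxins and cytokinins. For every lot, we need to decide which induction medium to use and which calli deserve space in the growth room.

1. Use MS with 0.2 mg/L NAA and 1.5 mg/L BA as the default. Avoid the familiar 2,4-D, low-cytokinin recipe, whose callus browns and dies in this material.

2. Run 1.0 and 2.0 mg/L BA alongside, with three replicates of about 27 explants each, because the default is proven in only one genotype.

3. Incubate whole embryos at 25°C without light, separating their organs once these emerge. Tally each callus color on day 20, since totals conceal dying tissue. Where green counts are close, choose the medium with less browning.

4. Give the space to green, compact calli. They look unpromising, but embryogenic tissue develops from them two transfers later.

5. Grow them under 16-hour days on DKW (2.0 mg/L BA, 1.0 mg/L zeatin, 0.1 mg/L NAA) to obtain the yellow-green intermediate.

6. Shift that tissue to 1.5-strength MS (1.5 mg/L BA, 0.2 mg/L zeatin, 0.1 mg/L NAA), because it stalls on DKW. Only a minority will convert, so verify embryos before signing off the lot.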